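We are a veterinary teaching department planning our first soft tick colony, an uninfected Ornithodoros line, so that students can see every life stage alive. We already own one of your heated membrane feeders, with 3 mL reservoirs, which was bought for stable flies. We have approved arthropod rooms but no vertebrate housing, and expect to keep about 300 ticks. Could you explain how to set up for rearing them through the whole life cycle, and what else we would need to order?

Your feeder should cover the whole life cycle without vertebrates, provided you choose the right species. I recommend Ornithodoros moubata, whose larvae moult without feeding and whose nymphs and adults usually engorge within an hour. Ask an established colony for 50 to 100 mixed-stage, membrane-adapted ticks with documented pathogen-free status. Check permits first, as it can transmit African swine fever and relapsing fever. O. turicata is an alternative, although its tiny larvae need feeding. Avoid species whose larvae attach for days.

The main addition is a set of escape-proof chambers that fit tightly against your reservoirs and let ticks stand directly against the membrane. You will also need Parafilm, spare sealing rings, vials with fine mesh lids, filter paper, soft forceps, brushes, a desiccator, a hygrometer and an incubator. Order about 25 to 50 mL of fresh defibrinated or heparinised cattle or sheep blood per session, from animals without recent antiparasitic treatment, since residues kill ticks.

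Keep the ticks dark at 27 to 28 °C over saturated sodium chloride (75% humidity), sorted by stage on folded filter paper. To feed, stretch Parafilm thinly, fill the reservoir, check for leaks and warm to 37 °C. Allow about five to eight adults or 50 small nymphs per reservoir, for an hour in dim light. If they are reluctant, try thinner film, untreated dog hair or another fortnight's fasting. Afterwards, leave them on filter paper for a few hours to shed coxal fluid. Wear gloves and work over a white tray edged with double-sided tape.

If your line is O. tholozani, whose larvae seem too small for membranes, feed them by immersion 14 to 32 days after hatching. Leave five per microtube in 100 µL of heparinised cattle blood overnight at 35 °C, then rinse three times in phosphate-buffered saline, dry and house singly. Check survival and moulting in a few tubes first, as the method is not widely tested.

Feed nymphs about monthly, once moulted, through roughly four or five instars. Feed adults every three months or so, with the sexes together. Eggs generally appear within two to three weeks, and a generation takes six to twelve months.

For teaching, feed a few females each week from six to two weeks before class. The larval stage lasts only days, so staggering is how you get every stage at once.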